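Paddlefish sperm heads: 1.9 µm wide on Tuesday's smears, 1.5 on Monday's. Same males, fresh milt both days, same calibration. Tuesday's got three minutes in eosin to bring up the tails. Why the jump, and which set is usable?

The three minutes in eosin most likely swelled Tuesday's heads. A couple of minutes can do that to sturgeon sperm, and paddlefish are close relatives. Heavier staining can also push the apparent edge outwards, and 0.4 µm is only 0.2 µm per side. Slower drying or weaker fixation on Tuesday is the other possibility, but a real 27% overnight change in the same males isn't plausible.

Use Monday's set for head dimensions if the outlines are clear, reported as stained-smear values, since even brief processing can alter size. Don't pool the days or rescale Tuesday's, because swelling needn't be uniform. Tuesday's may still serve for tail length where both ends are clear.

To confirm, make replicate smears from one male, dry and fix them together, and give them Monday's eosin time, one minute or three minutes. Measure about 30 heads on each, alongside a fresh wet mount under phase contrast. Width rising with time implicates the eosin, and if those heads are still wider under phase contrast, swelling is likelier than an edge effect. If all three smears agree, look at drying and fixation. The wet mount also shows how close Monday's figure is to the unprocessed width.

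Next time, try Spermac, since shortening eosin tends to trade swelling for poor outlines. Fix for 5 minutes in the kit's fixative, dry for 15 minutes at 37°C, then give 1 minute each in A, B and C, washing in tap water after each. This shows tails without obvious head swelling in Russian sturgeon, but check it against unstained cells for paddlefish. Or fix milt in about 2% buffered glutaraldehyde and measure both unstained under phase contrast.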